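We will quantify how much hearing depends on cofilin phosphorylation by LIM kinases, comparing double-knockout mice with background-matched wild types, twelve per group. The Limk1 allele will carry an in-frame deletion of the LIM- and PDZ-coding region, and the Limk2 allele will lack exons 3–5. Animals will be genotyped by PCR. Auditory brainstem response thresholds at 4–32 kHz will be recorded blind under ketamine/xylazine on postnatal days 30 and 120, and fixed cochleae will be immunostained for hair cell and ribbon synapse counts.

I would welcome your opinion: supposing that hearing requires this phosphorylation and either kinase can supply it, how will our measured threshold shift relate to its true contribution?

Let's draw LIMK1 from left to right: two LIM domains, a PDZ domain, and then the kinase domain. An in-frame deletion of the LIM and PDZ region leaves the promoter, reading frame and catalytic domain intact. There is no premature stop to trigger message decay, so we should expect a shortened kinase. The region we removed also normally restrains catalysis, so this protein may be more active per molecule, although its stability and localisation could change.

The Limk2 deletion is less clear, since its effect depends on the resulting frame and on alternative transcripts. But even if it is a perfect null, we have assumed that either kinase suffices, so surviving LIMK1 is enough to undermine the comparison.

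How much would we need? Suppose, roughly, that LIMK1 normally supplies half the activity. If the shortened protein is present at a third of the normal level but is three times as active, it still supplies that half. Cofilin phosphorylation and dephosphorylation turn over in minutes, so even a weaker kinase has ample time to establish a phosphorylated pool before day 30. We would need the fragment to be almost absent or badly misplaced to approach a null, and nothing in the design ensures that. PCR will confirm the deletion either way, and cell and ribbon counts won't reveal the remaining activity.

We should therefore expect the measured shift to underestimate the true contribution, probably lying near zero, within the roughly 5 to 10 dB resolution of the test, at both ages. Any deficit could also reflect misregulated kinase, so it would not be a clean lower bound. We should use alleles that eliminate both catalytic domains' activity, then confirm loss of cochlear phospho-Ser3 cofilin relative to total cofilin and check for fragments with C-terminal antibodies.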